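Dear student,

An assay that needs two things to happen will stay silent when only the interesting one does. Take a protein that makes bacteria cohere. A settling test detects it only if floating cells also collide and form clumps heavy enough to sink. It can fail that test while plainly slowing the breakup of a centrifuged pellet.

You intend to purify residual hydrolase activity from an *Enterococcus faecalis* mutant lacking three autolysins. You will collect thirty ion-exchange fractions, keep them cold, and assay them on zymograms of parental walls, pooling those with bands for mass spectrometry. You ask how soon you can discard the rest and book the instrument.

Your sorting also needs two events, and will reject whatever achieves only the first. An enzyme must cut, as those cells must stick, and then fragments must escape, as clumps must sink. Heavily cross-linked walls probably retain their fragments after limited cutting, so you could pour away active fractions.

Discard nothing until you have tried a weaker substrate. Autoclaved cells of the poorly cross-linked Δ*ponA* Δ*pbpF* Δ*pbpZ* mutant can show a band where parental walls show none. Use your own strain's derivative, since foreign walls may resist the enzyme. Prepare exponential-phase cells with and without acid stripping, because losing wall polymers favours some hydrolases and stops others. Cast each at about 0.2% weight/volume alongside parental equivalents, allow 72 hours for renaturation, and book the instrument for after you have read those gels.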